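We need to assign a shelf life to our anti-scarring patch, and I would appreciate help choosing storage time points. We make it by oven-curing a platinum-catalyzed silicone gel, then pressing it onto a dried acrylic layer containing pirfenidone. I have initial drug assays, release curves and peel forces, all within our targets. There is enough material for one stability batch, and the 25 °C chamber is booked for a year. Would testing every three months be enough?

Quarterly testing is reasonable, but change the assembly first. Pressed-on, precured silicone can stay behind at removal despite acceptable peel forces, so you could spend a year qualifying a patch that splits.

Dry the matrix below 1% residual solvent, coat it with freshly mixed liquid silicone at 15–20 mg/cm² and cure it there, starting with 80 °C for 20 minutes. Avoid the borderline 10 mg/cm². The bonding evidence is narrow, so check trial pieces for transfer before committing your material. Then collect new baselines, and assess residue, content and release at every interval.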